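A microbiologist would expect that loosening bacterial surfaces with EDTA could only help a wall-binding probe get in. Some species instead lose their labelling, possibly because binding sites or essential metal ions are removed, and so they are scored as non-binders.

Breaking open yeast to collect stress granules, which are clusters of protein and RNA, can mislead similarly. A loosely held protein probably drops off while robust markers stay. Each procedure can erase part of what it was meant to reveal.

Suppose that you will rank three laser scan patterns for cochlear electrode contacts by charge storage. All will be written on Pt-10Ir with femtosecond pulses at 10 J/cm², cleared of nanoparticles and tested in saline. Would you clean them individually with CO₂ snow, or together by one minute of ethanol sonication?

Start by asking what each treatment could take besides its target.

| Role | Bacteria | Yeast | Contacts |
|---|---|---|---|
| Treatment | EDTA | Lysis | Cleaning |
| At risk | Binding sites | Weak association | Fine texture |
| False comfort | Whole cells | Markers remain | Pillars remain |
| Wrong verdict | No binding | No recruitment | Poor pattern |

Charge storage will err low, perhaps most for the most intricate pattern. Omitting the treatment works for bacteria, but here it leaves particles that shed during cycling.

Choose the snow. Sonicating this texture for only a minute can fracture off 5–10 µm pieces and reduce charge storage and capacitance, although it still looks complete. Snow achieves similar stability and generally keeps more performance, with losses up to 2–4 µm. For each pattern, compare the same sites before and after spraying at 1,000× to 20,000×, and settle on the mildest spray that clears the nanoparticles. Rank only patterns that stay stable through 45 cycles, using at least three contacts each.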